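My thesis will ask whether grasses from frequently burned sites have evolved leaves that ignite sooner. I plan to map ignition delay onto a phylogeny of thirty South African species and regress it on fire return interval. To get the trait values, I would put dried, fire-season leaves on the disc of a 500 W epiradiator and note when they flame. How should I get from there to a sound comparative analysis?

Your regression needs a trait that varies, and the planned measurement won't supply one. On the disc of that heater, grass leaves catch fire the moment they land. Any spread in the recorded times would largely reflect your handling, and a flat result could be mistaken for an absence of evolutionary differences.

Generate the trait on a 2-mm wire mesh secured 1 cm over the disc instead. Have the unloaded mesh at 370–400 °C by thermocouple, with air moving vertically at 0.1 m/s. For each plant, use 0.2 g of 2-cm leaf pieces, dried for at least 48 hours at 70 °C. Record at 25 frames per second and count from placement to first flame. The delays will be around one to four seconds and will differ among species.

Calculate a mean and standard error for each species from replicate plants. Frame the hypothesis around leaves, because these times are not an established measure of whole-plant ignition or fire spread. Then fit your phylogenetic regression with mean mesh delay as the response.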